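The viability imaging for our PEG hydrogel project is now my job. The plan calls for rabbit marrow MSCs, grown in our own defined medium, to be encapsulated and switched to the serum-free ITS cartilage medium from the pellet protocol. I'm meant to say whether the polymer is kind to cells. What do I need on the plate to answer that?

I could end up blaming the polymer for the medium. In agarose, SPE-IV-expanded human marrow MSCs die in the ITS medium that differentiates their pellets, though chondrocytes seem spared. With 5% SPE-IV present from embedding, they survive well to day 10 and can still differentiate.

Whether rabbit cells in PEG share that problem or that remedy needs checking. I'll try 5% of our expansion medium as an adjustable first guess. I'll cast several gels from one batch, supplement half from the outset, and compare live/dead staining in the intact gels on day 10.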